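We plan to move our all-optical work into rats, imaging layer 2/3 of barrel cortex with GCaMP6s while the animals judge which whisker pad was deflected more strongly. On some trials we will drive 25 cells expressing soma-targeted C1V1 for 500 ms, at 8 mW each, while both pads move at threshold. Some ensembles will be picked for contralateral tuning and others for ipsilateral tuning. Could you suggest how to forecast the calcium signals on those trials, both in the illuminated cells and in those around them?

Make a separate forecast for each tuning class. In layer 2/3 barrel cortex of task-performing mice, contralateral-preferring targets given light and bilateral deflection together reach, on average, the sum of their two separate responses. Untuned and ipsilateral-preferring targets miss that sum by about 0.1 ΔF/F. One correction for all cells would therefore underestimate the targets that the whiskers drive best. This is unproven in rats and at your light settings, so use it as the starting point for a pilot.

1. Run a few sessions with light alone, bilateral deflection alone, both together and blanks, shuffled at about 15% each. Spend the other 40% on one-sided deflections. Include 8 mW and one lower power.

2. Average ΔF/F from 500 to 1,000 ms after onset, and set the targets that light actually activates apart from all other cells.

3. Assign side preference cell by cell, comparing contralateral and ipsilateral trials with a rank-sum test at p < 0.05. This is the step that matters most. In mice, roughly two-thirds of activated targets are untuned even in ensembles picked for tuning, so an ensemble average hides the difference.

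4. For each class, calculate D = P + S − C, where P is the mean response to light, S to bilateral deflection and C to both.

5. Look for D close to zero in well-driven contralateral-preferring targets and above zero in the others. Compare the two powers to see whether D moves with P.

6. Handle untargeted whisker-responsive cells separately. In mice they lose about a fifth of their whisker response during photostimulation, and more near many activated targets. Contralateral preference does not exempt them. Estimate the rat value from the same sessions.

If the classes behave differently in rats, use the D you measure for each. If the pilot agrees, discount the neighbours, start with P + S − D for untuned and ipsilateral-preferring targets, and give well-driven contralateral-preferring targets the full P + S.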